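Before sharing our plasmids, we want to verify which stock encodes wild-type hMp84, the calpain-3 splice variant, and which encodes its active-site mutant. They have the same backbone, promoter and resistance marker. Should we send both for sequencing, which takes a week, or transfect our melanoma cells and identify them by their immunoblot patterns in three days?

The blot would use a protein's breakdown as a signature of its own activity. That works only when nothing else produces the same pieces, and a catalytically dead enzyme can still be cut by live ones around it.

Melanoma cell proteases probably do this to hMp84. Both stocks would then look like wild type, and you could discard a perfectly good mutant.

Sequence them, making sure that the reads cover the catalytic codon. The substitution eliminates self-cleavage alone, and the sharp contrast familiar from muscle calpain-3 doesn't carry over to this variant in these cells. On the limited evidence available, both forms give plenty of 84 kDa protein and similar fragments, including one near 60 kDa. Tell the recipients to expect those bands from either plasmid, and to look for the difference in the cultures, where the wild type causes cell loss and detachment and the mutant has little effect.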